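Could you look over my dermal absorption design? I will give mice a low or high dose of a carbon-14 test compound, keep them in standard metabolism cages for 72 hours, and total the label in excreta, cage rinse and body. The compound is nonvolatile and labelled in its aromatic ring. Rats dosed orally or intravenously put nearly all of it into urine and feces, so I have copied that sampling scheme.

Collect expired air too, especially at the low dose. Mice may metabolize even a ring label to CO₂ when rats barely do, and missing it could cost about a quarter of your absorption estimate. Oral mouse data would not cap that loss. The evidence for its size is thin, so measure it yourself.

Use sealed flow-through chambers, drawing air through two isopropanol traps and then two 1 N sodium hydroxide traps, all on ice. Change them at 4, 8, 12, 24, 48 and 72 hours, and add their counts to the absorbed total.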